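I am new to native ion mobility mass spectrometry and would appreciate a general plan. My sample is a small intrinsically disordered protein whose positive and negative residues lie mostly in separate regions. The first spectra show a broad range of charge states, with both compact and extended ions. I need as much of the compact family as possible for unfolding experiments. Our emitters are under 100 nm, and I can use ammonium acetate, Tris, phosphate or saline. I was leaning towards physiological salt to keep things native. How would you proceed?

Your biggest gain should come from lowering ionic strength. Physiological salt screens the attraction that draws opposite regions together, and the expanded chain produces larger, more highly charged ions. Narrow emitters let you spray salt, but they do not undo this, and neither do sodium adducts.

1. Confirm the charge pattern along the sequence. This plan assumes that opposite regions attract. A folded protein, a chain governed by like-charge repulsion or one that binds metal specifically may respond the other way.

2. Work out I = ½Σcᵢzᵢ² for each candidate, using every ion's concentration and charge. Include the volatile ones: 150 mM ammonium acetate has the same ionic strength as 150 mM NaCl. Begin near 20 mM ammonium acetate without NaCl, provided the protein stays soluble. Prepare a stronger ammonium acetate solution for comparison.

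3. Treat buffer chemistry as a separate choice. Dilute Tris-HCl may give more compact ions, and phosphate somewhat larger ones. The formula cannot rank different chemistries, so measure them.

4. With one emitter size and fixed, gentle source settings, acquire mobility for the whole charge envelope. Give each state's collision cross section (CCS) distribution an area of one, multiply by its fraction of the total signal, and add the curves. Compare means and compact fractions across replicates. An individual state can look unchanged while losing most of its population.

5. In the best solution, choose an abundant, low-charge precursor, and verify that its mobility is compact.

6. Test whether the difference originates in solution. Look for nearly constant CCS across adduct counts, and no expansion of a folded control of similar mass. With spare protein, check whether salt slows NMR diffusion. Coarse-grained simulations at several ionic strengths offer another check.

Support for this approach is still narrow and does not extend to the unfolding curves themselves. The ions are kinetically trapped, so read their distributions as shifts in relative population rather than exact solution structures.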